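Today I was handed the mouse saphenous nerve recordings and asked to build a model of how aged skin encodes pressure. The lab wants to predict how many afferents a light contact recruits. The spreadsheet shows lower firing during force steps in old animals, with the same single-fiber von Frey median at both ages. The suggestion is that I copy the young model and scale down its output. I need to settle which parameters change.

Scaling output assumes that thresholds stay put, and my recruitment prediction depends on that. Matching medians can't assure me of it. With filaments roughly twofold apart, old fibers could need half again as much force and score the same. I would then overpredict recruitment.

I'll request continuous, feedback-controlled ramps, starting at 10 mN per second with tip and rate matched across ages, and use each fiber's force at its first spike. I'll share the threshold parameter only if the age difference's confidence interval excludes shifts that matter for recruitment. Meanwhile, I'll model both possibilities.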